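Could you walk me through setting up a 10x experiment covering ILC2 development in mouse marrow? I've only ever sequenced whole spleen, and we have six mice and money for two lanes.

I'd sort the developmental stages separately, remix them to favour the rare ones, and run the same hashtagged pool on both lanes. Unsorted marrow would give you almost no precursors, and hashtags preserve your six biological replicates. Use 3′ gene expression with Feature Barcoding.

Crush femurs, tibias and hips in cold PBS with 2% FCS, keeping mice separate. Expect roughly 50 to 100 million cells each. Deplete magnetically using biotinylated CD3, CD19, B220, CD11b, Gr-1, Ter119 and NK1.1 antibodies. Then stain with fluorescent streptavidin, a viability dye, CD45, CD127, Flt3, α4β7, ST2, CD25, PD-1, IL18Rα and IL17RB, adding one kit-compatible hashtag per mouse. Wash three times before pooling.

From live CD45⁺ Lin⁻ CD127⁺ cells, collect three fractions:

- Flt3⁺ cells supply common lymphoid progenitors and should make up about 20% of the pool.
- Flt3⁻ ST2⁻ cells include ILC precursors and intermediates, so take all you can, aiming for 50 to 60%. Leave α4β7 and PD-1 ungated, because late ILC2-committed precursors (IL18Rα⁺ IL17RB⁺) have little α4β7 and have lost PD-1.
- Flt3⁻ ST2⁺ cells provide the ILC2 endpoint and fill the remainder.

Sort through a 100 µm nozzle into serum-coated tubes containing medium. Spin at 400 g for five minutes, resuspend in EDTA-free PBS with 0.04% BSA, and load promptly at over 85% viability. Aim to recover 10,000 cells per lane if yields allow, with 40,000 expression reads and about 2,000 hashtag reads per cell.

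In the analysis, look for a progression from Flt3 through Tcf7, Tox, Zbtb16 and Pdcd1 to Bcl11b, Il17rb and Il1rl1. Expect Il18r1 to persist through commitment and fall only after Il1rl1 appears. Take population frequencies from your flow files, since remixing changes them.

If the earliest commitment steps matter, add Lin⁻ CD127-low α4β7⁺ cells to capture early innate lymphoid progenitors, accepting some myeloid contamination.

Rehearse on one spare mouse and count after the final spin, because you can easily lose half the sorter's reported yield. If numbers are low, add humeri and spine, or run everything in one lane and save the other for a repeat.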